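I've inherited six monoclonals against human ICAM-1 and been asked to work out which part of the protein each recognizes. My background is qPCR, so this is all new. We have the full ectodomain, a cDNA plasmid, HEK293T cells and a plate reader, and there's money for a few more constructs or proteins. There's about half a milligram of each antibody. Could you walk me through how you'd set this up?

I'd express shortened versions of ICAM-1 on your HEK293T cells and see which antibodies still bind. ICAM-1 has five Ig-like domains in a row, with D1 outermost, so removing them one at a time locates each epitope.

Start with an ELISA to confirm that all six work. Coat the ectodomain overnight at 1 to 2 µg/mL in PBS, block with 1% BSA, and add threefold antibody dilutions from 10 µg/mL for an hour. Follow with an HRP secondary matching the antibodies' host species, washing between steps. Develop with TMB, stop with acid and read at 450 nm. Look up any clone names too, as many are already mapped.

Next, order five constructs: full length, D2 to D5, D3 to D5, D4 to D5, and D5 alone. Take the boundaries from UniProt, and give each a signal peptide followed by an HA tag, keeping the transmembrane region and tail. Transfect about 100 ng per well in poly-D-lysine-coated 96-well plates, because these cells wash off easily. After 48 hours, add antibody at 1 to 5 µg/mL for an hour on ice, wash gently, fix with 2% paraformaldehyde, and detect as before. Run every antibody on every construct in triplicate, with empty-vector and isotype controls, plus anti-HA to confirm that each construct reaches the surface. Flow cytometry is cleaner if you can borrow an instrument.

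An antibody that binds D2 to D5 but not D3 to D5 probably needs D2, and so on. Expect several to need D1. Lost binding can also mean misfolding, so confirm with a complementary construct, such as D1 and D2 on the same membrane anchor. If truncations express poorly, swap individual human domains into mouse ICAM-1, which usually preserves folding better. An antibody can also miss a longer fragment yet bind a single domain within it, though how often is unknown. So if one won't map cleanly, test each domain alone, including those from negative constructs, and confirm any hit by swapping that domain in the full-length protein.

Finally, to separate antibodies sharing a domain, biotinylate 50 µg of each in a buffer free of Tris and BSA. Test whether a 50-fold excess of each unlabeled antibody blocks it in the ELISA, detecting with streptavidin-HRP and using self-competition as your control. Mutual blocking indicates overlapping or neighboring sites.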